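Five minutes in acid at pH 2.2 can damage cultured cells and still leave bacteriophages, the viruses of bacteria, clinging to their surface sugars. Break those cells open to measure uptake, and the leftovers are scored as having got inside. I would have trusted that wash.

My other reading concerns receptors tracked by fluctuations in their fluorescence. The microscope's focus reaches well below the cell membrane, so molecules travelling through the interior can be booked to the surface. Neither method draws its boundary as finely as the claim made from it.

Now for next week's job.

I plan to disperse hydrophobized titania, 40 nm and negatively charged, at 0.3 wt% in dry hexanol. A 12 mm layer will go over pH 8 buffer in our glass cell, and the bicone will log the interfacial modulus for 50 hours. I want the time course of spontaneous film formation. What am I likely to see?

My bicone is just as undiscriminating. Adsorbed titania is what I mean to count, and titania resting above the interface would be my leftover phage or interior receptor. It would make me overestimate the film, or report one that isn't there.

The biology can't tell me whether anything will settle. But negative silica in octanol does, despite apparently being repelled by the interface, probably because dissolved water aggregates it. Hexanol also absorbs water, and titania is denser still. I therefore suspect haze and a modulus that never plateaus, though I am extrapolating from indirect evidence in one system.

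I can't rinse a sediment away mid-run, and presaturating might just destabilize the particles earlier. So I'll set up glass vials, 12 mm deep in dispersion, with dry, partly wet and saturated hexanol, and dry hexanol over buffer. I'll follow haze and supernatant concentration for 50 hours. If water drives settling, I'll interpret only the early part of a dry start. I'll also compare pendant drop tension with a blank at several pH values. Unchanged tension, haze and an unending rise would go down as probable sedimentation.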